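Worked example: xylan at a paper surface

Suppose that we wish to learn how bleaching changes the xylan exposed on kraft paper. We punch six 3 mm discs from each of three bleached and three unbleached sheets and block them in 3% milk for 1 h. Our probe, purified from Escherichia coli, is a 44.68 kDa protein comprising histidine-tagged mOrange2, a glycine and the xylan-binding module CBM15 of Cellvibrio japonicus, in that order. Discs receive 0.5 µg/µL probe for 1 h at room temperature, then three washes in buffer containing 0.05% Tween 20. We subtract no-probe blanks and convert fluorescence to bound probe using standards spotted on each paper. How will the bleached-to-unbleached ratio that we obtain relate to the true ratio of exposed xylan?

I first wonder whether mOrange2, attached through a single glycine, could obstruct CBM15. Both domains fold independently, though, and the module binds xylan in a surface cleft and naturally works within a larger, multidomain enzyme. A modest loss of affinity would affect both papers similarly, especially with probe supplied at about 11 µM. To distort the ratio substantially, the fusion would have to nearly abolish binding or change which polymer the module prefers, and I see no reason to expect either.

The papers themselves differ in a more relevant way. Unbleached kraft contains lignin, which fluoresces and absorbs some of the excitation and emitted light. Raw intensities could therefore exaggerate the xylan on bleached paper. However, the blanks remove autofluorescence, and standards spotted on each paper correct for the different signal per molecule. Spotted and bound probe may penetrate somewhat differently, but that should leave a much smaller error.

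Lignin can also adsorb protein, which no-probe blanks would miss and which would lower the ratio. That adsorption would need to be a sizeable fraction of specific binding. Kraft fibres carry abundant xylan, and milk blocking followed by three Tween washes suppresses this kind of sticking, so I expect a minor contribution.

I therefore expect the measured ratio to approximate the true bleached-to-unbleached ratio in both direction and size, with exposed xylan meaning the xylan that a protein of this size can reach.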